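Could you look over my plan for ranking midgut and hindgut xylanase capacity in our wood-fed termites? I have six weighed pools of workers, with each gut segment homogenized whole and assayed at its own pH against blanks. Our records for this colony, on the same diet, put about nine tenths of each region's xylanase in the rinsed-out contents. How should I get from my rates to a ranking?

Use your homogenates as they are. Whole segments mislead when one region keeps a much larger share of its enzyme in the wall, away from the swallowed wood. Your records show the same high luminal share in both regions, so separating the walls would leave the ranking unchanged.

Multiply each blank-corrected rate by extract volume over assayed volume, and divide by the pool's body mass. Compare midgut with total hindgut within each pool, then report the mean paired difference and its confidence interval as a difference in xylanase capacity.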